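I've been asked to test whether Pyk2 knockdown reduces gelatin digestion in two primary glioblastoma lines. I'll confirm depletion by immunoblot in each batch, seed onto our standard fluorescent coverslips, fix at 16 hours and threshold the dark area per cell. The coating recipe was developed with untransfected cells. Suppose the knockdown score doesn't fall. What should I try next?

Poor silencing would be everyone's first guess, but the blots will cover that. What I haven't covered is whether a layer that holds under ordinary handling will hold under a new strain. Material that merely leaves can look as if it has been destroyed. Enzymes weakly crosslinked on zeolite particles do this: they withstand routine washes, leach in a releasing solution, and could be taken for inactivated.

My layer is gelatin, and the new strain would be traction from cells with altered adhesions. Stripped patches would add to the knockdown score and could cancel a real fall. Extending the incubation to get more signal might make matters worse.

Pyk2 depletion can make primary glioblastoma cells fold and rip a coat that is fine under controls, probably because they pull harder. So my next move is to open the raw gelatin and phalloidin images from both lines, blinded. I'll trace sharp gaps with bright, bunched margins, omit them from the background and the mask, and only then threshold, counting nuclei in the same regions. Torn area gets its own column. For ambiguous gaps I'll repeat with GM6001, since blocking metalloproteases should suppress digestion and spare tears. If tearing dominates, I'll pilot a shorter incubation or stronger crosslinking across all conditions.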